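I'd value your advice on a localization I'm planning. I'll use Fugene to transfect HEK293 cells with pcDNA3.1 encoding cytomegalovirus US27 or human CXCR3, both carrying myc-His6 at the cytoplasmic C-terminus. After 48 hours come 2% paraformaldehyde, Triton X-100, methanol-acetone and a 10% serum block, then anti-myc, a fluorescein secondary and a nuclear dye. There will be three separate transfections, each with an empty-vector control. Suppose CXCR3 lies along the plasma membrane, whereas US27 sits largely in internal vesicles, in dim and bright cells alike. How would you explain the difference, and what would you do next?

Let's list what differs besides the receptors' own trafficking. We have matched the vector, cells and staining, but expression could differ, and an overloaded cell can retain receptor internally. That would mainly affect bright cells, however, and we see the same contrast in dim ones.

Does the shared tag cancel? Not automatically, because the tails differ, and myc-His6 could mask a motif needing a free C-terminus in just one of them. But to explain our result, it would have to move most US27 off the surface while sparing CXCR3. Common tyrosine, dileucine and phosphorylation signals work within the tail and usually tolerate a small extension. Misfolding would tend to give a reticular ER pattern with a nuclear rim. Since vesicular residence is also typical of cytomegalovirus chemokine receptor homologues, a tag artefact is unlikely.

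So we read this as a real sorting difference. Most likely US27 is constitutively endocytosed and accumulates in endosomes, while unstimulated CXCR3 stays at the surface. Next we co-stain for EEA1, transferrin receptor, LAMP1 and a Golgi marker. To distinguish internalization from direct intracellular delivery, we feed antibody to live cells expressing N-terminally FLAG-tagged receptors, comparing 4°C with 37°C. Then we swap the tails to see whether the location follows them.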